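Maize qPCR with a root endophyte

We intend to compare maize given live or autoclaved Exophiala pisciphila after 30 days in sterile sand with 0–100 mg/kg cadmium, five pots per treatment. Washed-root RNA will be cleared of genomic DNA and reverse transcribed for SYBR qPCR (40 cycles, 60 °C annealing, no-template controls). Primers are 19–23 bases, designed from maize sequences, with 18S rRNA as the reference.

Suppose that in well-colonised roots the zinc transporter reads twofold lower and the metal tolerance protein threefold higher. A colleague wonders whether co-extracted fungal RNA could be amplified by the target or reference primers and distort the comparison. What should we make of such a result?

Your colleague has identified something that wouldn't cancel: live-inoculated roots contain fungal RNA, whereas the autoclaved controls should contain essentially none. What matters is which primers see it and how much there is.

The target primers are unlikely to. Fungi have related metal transporters, but their nucleotide sequences are so diverged that two maize primers would rarely both bind and yield a product at 60 °C. Simple dilution by fungal RNA also cancels, provided target and reference are both maize-specific.

The 18S primers are more plausible culprits, because parts of that gene are conserved across eukaryotes, and no-template controls wouldn't reveal cross-reaction. Extra reference signal would make every target look lower in colonised roots. However, even with equally efficient amplification, fungus would have to supply half of all the 18S to create a twofold drop. Visually extensive colonisation by this kind of endophyte still means thin hyphae within a much larger mass of plant tissue. My rough expectation for washed roots is a few percent to a tenth of the RNA. At 10%, your true ratios would be about 0.56 and 3.3 instead of 0.50 and 3.0. This bias also cannot create the increase, which it would only understate.

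I would read the result as real: roughly twofold lower zinc transporter and threefold higher metal tolerance protein expression in colonised roots, compared at the same cadmium dose. Aligning the primers against fungal sequences and running fungus-only cDNA would answer your colleague cheaply, but I wouldn't expect either to change that conclusion.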